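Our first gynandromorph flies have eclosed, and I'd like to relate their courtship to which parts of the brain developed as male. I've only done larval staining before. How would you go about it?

Test each fly's courtship first, then map its brain with anti-Sex-lethal, which labels female cells and leaves male cells unstained. Cuticle is an unreliable guide to the brain beneath.

House the flies singly for four to seven days. Film each for ten minutes with a virgin female and separately with a male, scoring following, wing extension, attempted copulation and receptivity. Photograph the cuticle, since genitalia and forelegs also affect behaviour, and keep one fly per tube throughout.

Practise on ordinary adults first. The main differences from larvae are removing the air sacs, which make brains float, and longer incubations. Keep the nerve cord, as it generates song. Fix for 20 to 30 minutes in 4% paraformaldehyde, wash in PBS with 0.3% Triton, block in 5% serum, and allow two days each for primaries and secondaries at 4°C. Try mouse anti-Sxl M18 at about 1:20, with rat anti-N-cadherin for landmarks, DAPI and cross-adsorbed secondaries. Include normal males and females, because poor penetration looks like male tissue. If Sxl is murky, anti-FruM positively marks a subset of male neurons.

Score cell body clusters on each side, blind to behaviour, especially in the dorsal posterior brain around P1. Then compare how often each is male in courters and non-courters. Expect to need several dozen mosaics, since neighbouring regions tend to share a sex.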